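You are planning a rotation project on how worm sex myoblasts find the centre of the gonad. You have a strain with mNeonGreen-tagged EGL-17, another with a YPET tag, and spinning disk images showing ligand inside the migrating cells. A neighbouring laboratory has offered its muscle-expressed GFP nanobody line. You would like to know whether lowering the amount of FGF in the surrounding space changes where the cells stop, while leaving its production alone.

Express EGL-15(5A), the ligand's receptor isoform, in body wall muscle, and verify both capture and depletion by imaging. The reasoning follows from what makes a myoblast bright.

Write its background-corrected signal as I = a × c(x) × f. Here a covers uptake and detection at a given stage, c(x) is the normal supply at position x, and f is the fraction escaping the muscle.

Without capture, f = 1 and migration is unchanged, however much it depends on dispersal. The offered nanobody invites this error because it traps Wnt but collects no visible EGL-17::YPET. So first confirm that receptor-bearing muscles near the source accumulate your tagged ligand while control muscles do not.

Next, divide the sink signal by the control signal. With matched stages and settings, the ratio is f × c(x_sink)/c(x_control). It isolates f only when positions agree, so measure correctly placed cells alone and compare groups with a Mann–Whitney test.

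Since f stays above zero and little ligand can suffice, expect about half the myoblasts to arrive normally, although they will be dimmer.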